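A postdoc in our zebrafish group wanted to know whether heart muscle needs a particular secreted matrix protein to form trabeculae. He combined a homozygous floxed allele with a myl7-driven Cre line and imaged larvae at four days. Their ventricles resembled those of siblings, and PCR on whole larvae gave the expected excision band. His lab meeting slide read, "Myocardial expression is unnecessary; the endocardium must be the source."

The slide claims more than the experiment shows. An excision band proves that some alleles recombined, but it would appear even if many cardiomyocytes kept making the protein and sharing it. The promoter's early activity does not resolve that.

He should sort cardiomyocytes as trabeculation begins and quantify the intact allele against a reference locus. If the deleted fraction is p, between max(0, 2p − 1) and p of cells lack both copies. Deleting half the alleles could therefore leave almost every cell with a working gene.

He should then try an independent myocardial driver, including fish carrying Cre alone. A line that starts later can still uncover a missed defect, so long as he scores trabeculae formed afterward. Evidence for this is mixed and comes largely from mice, making a direct check in his fish essential.

An endocardial deletion would be informative, but could not rule out a myocardial role. Pending proof of near-complete loss, the slide should read: "No trabecular defect was detected with myl7-Cre at four days. Myocardial expression may still be required."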